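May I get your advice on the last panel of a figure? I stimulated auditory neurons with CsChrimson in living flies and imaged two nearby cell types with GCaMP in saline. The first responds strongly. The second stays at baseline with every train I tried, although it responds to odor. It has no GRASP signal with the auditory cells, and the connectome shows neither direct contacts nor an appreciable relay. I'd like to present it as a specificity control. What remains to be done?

You can use it that way once you have quantified the traces. A flat recording deserves suspicion when anatomy predicts a synapse, because inhibition in a live brain may be covering up transmission. That is when a repeat in picrotoxin and CGP54626 is worth the effort. Your second cell has no anatomical connection to explain, so its silence agrees with the wiring and needs no drug experiment.

Process both cell types identically, using dendritic regions and the same light train. Normalize fluorescence changes to the baseline mean from 10 s to 0.2 s before stimulation. Zero each trace on its final prestimulus second, and take the integral from onset until 1 s beyond the train.

Plot one trial-averaged point per fly, aiming for 10-20 flies per group of matching sex and mating state. Test each cell type against its own no-retinal control with Mann-Whitney tests and Holm adjustment. Include an odor trace to show that the second cell was healthy, and write in the legend that auditory neuron stimulation produced no detectable response under these conditions.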